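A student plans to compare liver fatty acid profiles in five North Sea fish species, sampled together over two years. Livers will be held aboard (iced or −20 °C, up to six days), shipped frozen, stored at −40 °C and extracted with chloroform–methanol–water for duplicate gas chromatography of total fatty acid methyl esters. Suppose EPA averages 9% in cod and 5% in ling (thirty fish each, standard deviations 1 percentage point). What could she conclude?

Up to six days on ice stands out, because liver lipids can hydrolyse and EPA is prone to oxidation. Hydrolysis, however, only frees fatty acids from their parent lipids. They are still extracted and counted in a total fatty acid analysis, using a methylation that includes free acids. Oxidation does destroy EPA, but turning 9% into 5% would require losing nearly half of it, selectively in ling. That is implausible for intact livers kept cold for days, especially when the species were sampled together and shared the same handling. Large losses varying with storage time would also be hard to reconcile with such tight standard deviations.

She can conclude that EPA makes up a substantially greater share of liver fatty acids in these cod than in these ling. The difference is 4 percentage points, with a standard error of about 0.26 and a 95% confidence interval of roughly 3.5 to 4.5. Cod liver lipid is thus about 1.8 times as rich in EPA, as a proportion of total fatty acids.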